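Dear student,

Does busy machinery mean that work is getting done? In the freshwater polyp Hydra, gadolinium multiplies the actin cups that engulf fluid, without detectably adding dye-filled vesicles. Perhaps the cups abort, or perhaps the dye stays dim. Either way, counting attempts cannot tell you how many were completed.

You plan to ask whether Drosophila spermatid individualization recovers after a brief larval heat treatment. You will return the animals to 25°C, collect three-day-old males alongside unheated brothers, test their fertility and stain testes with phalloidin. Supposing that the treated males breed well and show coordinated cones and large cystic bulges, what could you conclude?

You too would be watching actin at an intermediate stage, where efforts that will fail can resemble those that will succeed. Your cones correspond to the cups, and cleanly wrapped spermatids to the vesicles. Mating won't close the gap, as it needs only some cysts to work. You risk announcing recovery in testes that remain damaged.

Write only that the males are fertile and cone movement appears normal. I don't know what heat will do, but in a mutant, those same observations can conceal total failure in roughly half the cysts. To claim recovery, take several males from each group to the electron microscope. Find central, mature cysts, check for a membrane around each of the 64 spermatids, and keep a separate tally of leftover cytoplasm. Both should match the unheated brothers within limits you fix beforehand.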